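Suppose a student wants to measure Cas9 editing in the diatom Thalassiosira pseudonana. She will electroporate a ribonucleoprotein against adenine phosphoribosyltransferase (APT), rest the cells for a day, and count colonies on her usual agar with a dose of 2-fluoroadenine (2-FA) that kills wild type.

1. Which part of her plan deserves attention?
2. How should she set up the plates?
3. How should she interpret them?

1. Freshly edited cells will meet 2-FA without added adenine. In Phaeodactylum, that loses nearly all resistant colonies, even though knockouts lack the enzyme that salvages adenine. Her species is untested, so she should check.

2. She should split one transformation and a guide-free control across 2-FA plates with and without adenine, trying 5 µg/ml first, and genotype several colonies.

3. Equal yields make adenine optional. If it gives more edited colonies while the controls stay clear, she should include it in every selection plate used to measure editing.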